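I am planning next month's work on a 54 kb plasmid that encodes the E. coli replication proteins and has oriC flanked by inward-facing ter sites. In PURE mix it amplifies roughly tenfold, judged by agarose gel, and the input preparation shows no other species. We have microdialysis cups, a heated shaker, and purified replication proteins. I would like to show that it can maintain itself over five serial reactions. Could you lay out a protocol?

Your cups should be adequate, provided you include dextran from the first reaction. Simple transfers in ordinary mix tend to accumulate shorter, faster circles that live off the shared proteins. That makes droplets seem compulsory, yet these circles are probably created by breakage and religation along the way, and crowding can suppress them.

1. Find out what limits your yield by adding your purified proteins in pools and then one at a time. Check primase and single-stranded DNA-binding protein especially. Raise weak expression through codon optimization or translation-enhancing N-terminal tags, and retest on the 54 kb plasmid itself.

2. Pair your ter sites with Tus, and include RecG, RecJ, and exonucleases I, III and V. This reduces aberrant products but will not stop shorter circles by itself.

3. Make both the 10 µl reaction and the 150 µl outer buffer 8% (w/v) in dextran 200,000 for all five rounds. This matters most. Use 50 pM plasmid and a 6–8 kDa membrane, and shake for nine hours at 37°C. Continue a control lacking dextran through at least round three, even if it initially looks identical.

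4. Complete unfinished molecules by diluting an aliquot fivefold in replication buffer with RNase A and supercoiling and repair enzymes for 15 minutes at 37°C. Run it on 0.5% agarose beside serially diluted standards and quantify the full-length supercoiled band. Expect some linear DNA and material in the wells.

5. Compute F = supercoiled output / input, and transfer the unpurified reaction into fresh mix at an F-fold dilution. Cumulative doublings are the sum of log2(F).

6. Confirm that F stays steady and no smaller bands build up. Sequence the last product to catch origin mutations.

Keep your claim to the rounds you run, as support is limited to this dextran condition and short series, and gels can overlook rare deletions. If smaller bands become established, restart from clean stock, because dextran is not known to eliminate them.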